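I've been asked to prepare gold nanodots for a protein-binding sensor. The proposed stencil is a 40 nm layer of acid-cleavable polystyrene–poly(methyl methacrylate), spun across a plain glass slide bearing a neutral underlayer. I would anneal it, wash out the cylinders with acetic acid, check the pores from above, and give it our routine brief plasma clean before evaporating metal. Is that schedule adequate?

The film lies flat on a neutral surface, with no template around it. That settles my question, because this cleavable polymer, at around 40 nm, develops pores right down to such an underlayer. The thick hidden plugs I remember belong to underfilled, brush-coated 75 nm holes with carbon sides and oxide bottoms, and my slide has nothing like those. I have only the thin underlayer to remove, so I need neither cross-sections nor extra plasma time. I'll inspect the surface, run the routine clean and deposit the gold.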